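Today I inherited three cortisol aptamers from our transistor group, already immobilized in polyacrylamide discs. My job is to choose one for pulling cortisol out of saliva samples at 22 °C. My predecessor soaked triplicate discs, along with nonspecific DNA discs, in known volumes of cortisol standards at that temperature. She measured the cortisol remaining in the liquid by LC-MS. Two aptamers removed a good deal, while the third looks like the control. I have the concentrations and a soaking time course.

Before I write off the third, I should ask whether it could be binding without showing it. That happens on transistors and other sensors that depend on a change of shape. At some temperatures the free aptamer apparently already resembles its bound form, so binding gives little signal, and at others the signal can switch direction. With such data I would compare candidates at several controlled temperatures.

But these numbers came from a mass spectrometer measuring cortisol left in solution. Any cortisol held by a disc is missing from the liquid, however much or little the DNA refolds. Silent binding of that kind cannot occur here. Affinity itself can vary with temperature, but the soaks were done at the temperature we will use. The ordinary analysis is right.

1. I will check the LC-MS standards and confirm from the time course that uptake had reached a plateau.
2. For each disc, I will calculate uptake as (c₀ − c)·V, where c₀ is the starting concentration, c the final free concentration and V the liquid volume.
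3. I will subtract the control discs' uptake at the same free concentration, which accounts for dilution into the gel and nonspecific sticking. What remains is specific binding, B.
4. I will fit B = Bmax·c/(KD + c) to each replicate series, inspect the residuals and check that the highest concentrations approach saturation.
5. I will rank the candidates by predicted capture at salivary concentrations, since both affinity and capacity matter, and report the spread between discs.
6. I will test the leader with spiked saliva to confirm that it captures cortisol and releases it in our elution step.

If the third is still indistinguishable from the control after subtraction, I will record no detectable binding in these discs at 22 °C and drop it.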